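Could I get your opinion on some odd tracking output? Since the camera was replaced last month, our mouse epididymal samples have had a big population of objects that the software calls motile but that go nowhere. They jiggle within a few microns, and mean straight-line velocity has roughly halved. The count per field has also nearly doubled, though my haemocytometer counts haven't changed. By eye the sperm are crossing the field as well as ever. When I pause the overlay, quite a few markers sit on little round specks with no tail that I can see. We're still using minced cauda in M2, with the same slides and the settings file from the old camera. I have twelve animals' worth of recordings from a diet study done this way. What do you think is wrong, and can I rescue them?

Your software is almost certainly counting debris as sperm, and the recordings should be recoverable if you kept the raw videos. A new camera changes pixel size, contrast and noise, so the old thresholds can admit fat and cytoplasmic droplets from the mince. These jiggle enough to score as motile, and adding one speck per sperm would double the count and halve mean VSL, just as you see.

I'd work on copies, in this order:

- Image a stage micrometer with the same optics and resolution, and enter the new microns per pixel. Check the videos' actual frame rate too, since either error would distort every velocity.
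- Measure about 30 sperm heads and 30 specks, then set size, brightness and elongation limits to separate them. Turn on tail detection if you have it.
- Check that the maximum movement allowed between frames still accommodates your fastest sperm, or their tracks will fragment.
- Compare the overlay with hand counts in a few videos from each diet group. Aim for agreement within about 10%, with one marker per sperm and immotile cells still detected.
- Lock the settings and reanalyse all twelve animals, blind to diet.

Avoid simply deleting slow tracks, because that also removes weak sperm and could hide a diet effect. Don't rely on the existing group comparison either, as fatter mice may contribute more droplets.

If the software can't separate the objects, try TrackMate in Fiji, or score motility by eye on 200 sperm per animal and manually track about 50 randomly chosen motile ones. If only exported tracks survive, filter on head size and shape where available. Failing that, you can report velocities for clearly progressive cells, but percent motile won't be trustworthy.

For future samples, trim off the fat, nick the cauda a few times instead of mincing, and allow ten minutes for swim-out before sampling away from the tissue.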